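How much laboratory time goes into rescuing signals that were never lost?

Worm researchers image live animals for fear that heat destroys fluorescent proteins. Yet membrane-anchored reporters generally withstand a brief scalding, which also clears most gut background by an unknown mechanism.

Histologists spend two days immunostaining reporters in paraffin sections. Strongly expressed ones can often be seen directly, probably because a surviving fraction is enough. Both groups overestimate what processing erases.

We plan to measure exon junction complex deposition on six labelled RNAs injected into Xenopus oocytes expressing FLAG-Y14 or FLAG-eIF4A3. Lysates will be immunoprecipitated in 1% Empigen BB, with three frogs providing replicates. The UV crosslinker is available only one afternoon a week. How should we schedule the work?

This timetable depends on a protective step that may be unnecessary, since physically retained signals often survive unaided. Crosslinking is our counterpart of immunostaining, and detergent of the harsh processing. Assuming fragility could cost weeks.

In human extracts, MAGOH–Y14 locks eIF4A3 onto RNA so securely that even indirectly bound Y14 recovers mRNA in 1% Empigen. UV makes little difference, and merely recruited eIF4A3 washes away.

For oocytes that remains a suspicion, so book one pilot afternoon. Compare Y14 recovery of a normally spliced RNA in mild buffer, Empigen, and Empigen after UV, with intronless and tag-only controls. If uncrosslinked mRNA comes down clearly above both controls, schedule all replicates without UV, keeping Empigen in binding and washes.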